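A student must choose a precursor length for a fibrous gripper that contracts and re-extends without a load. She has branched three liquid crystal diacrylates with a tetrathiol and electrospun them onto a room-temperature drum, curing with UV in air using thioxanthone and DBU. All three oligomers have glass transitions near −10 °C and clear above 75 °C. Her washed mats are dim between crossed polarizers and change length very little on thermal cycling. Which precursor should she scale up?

**1. Can she rank the precursors from these mats?**

She cannot do so yet. Load-free motion needs alignment locked into the network, and these soft fibers relax until they crosslink. Weak birefringence throughout suggests slow curing, which could hide a good precursor. Cooling the drum seems protective, but it also slows the reaction. Warming can improve both shape and alignment, apparently because curing gains more than flow does.

**2. How should she remake them?**

The key change is to bring the drum surface to about 50 °C with an infrared lamp, staying below each uncured clearing point. She can start with a 26 °C chamber, 365 nm light at 0.4 W/cm² and a surface speed of 8 m/s. She should use 8–16% thioxanthone and 12–20% DBU by oligomer mass, with about 0.3 g/mL oligomer in chloroform. Shorter precursors need higher concentrations and more branching, but R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) must stay below 0.5.

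Support for heating is qualitative and comes from one chemistry, chilling is untested, and 50 °C may not be optimal. She should therefore pair heated runs with unheated ones and wash every mat in dichloromethane. She then needs electron microscopy for shape and polarized microscopy for alignment, because either can fail alone.

**3. How does she then choose?**

She calculates the theoretical crosslink density as (4 − 3R)/(2Mn + RM), where Mn and M are the precursor and tetrathiol molar masses in g/mol, and multiplies by 1,000 for mmol/g. Sparse networks lose alignment, while very dense ones barely move, so roughly 1 mmol/g is a sensible center for her scan. She should scale up the precursor with the largest reversible strain in load-free thermal cycling, after confirming its order by X-ray scattering. A Hermans factor of about 0.5 or more indicates good alignment.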